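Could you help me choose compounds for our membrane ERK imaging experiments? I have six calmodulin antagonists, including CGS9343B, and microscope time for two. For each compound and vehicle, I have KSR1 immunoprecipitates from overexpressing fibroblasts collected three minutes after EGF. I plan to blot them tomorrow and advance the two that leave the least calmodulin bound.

All your samples received EGF, which by itself rapidly removes calmodulin from KSR1. CGS9343B prevents that removal without shifting resting binding, and the difference survives immunoprecipitation. Your ranking could therefore discard active compounds.

Confirm the loss with an EGF-only time course, then repeat each treatment with matched unstimulated cells. Normalize calmodulin to recovered KSR1, setting resting vehicle to 1. To find release blockers, favor unchanged baselines and stimulated-minus-resting values near 0 rather than −1. Verify receptor activation before imaging. Evidence covers only one antagonist in one overexpressing line, so your others may differ.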